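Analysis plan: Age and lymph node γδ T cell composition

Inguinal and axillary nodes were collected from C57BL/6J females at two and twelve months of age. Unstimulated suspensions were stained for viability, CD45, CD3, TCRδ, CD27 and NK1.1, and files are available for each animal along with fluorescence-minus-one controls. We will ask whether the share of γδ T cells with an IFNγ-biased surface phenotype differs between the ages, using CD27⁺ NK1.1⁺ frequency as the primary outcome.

The outcome will be analyzed as specified. NK1.1 would be unsuitable in FVB/n animals, where it favors CD27⁻, IL-17-biased cells and CD27 should be used without it. This cohort is C57BL/6J, in which NK1.1 accompanies the CD27⁺, IFNγ-biased subset, so the standard definition applies.

We will gate live, single CD45⁺ CD3⁺ TCRδ⁺ events, set both marker thresholds from the controls, and divide double-positive events by total γδ events. Ages will be compared using one value per mouse. Results will be reported as a phenotype, since cytokine production was not measured.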